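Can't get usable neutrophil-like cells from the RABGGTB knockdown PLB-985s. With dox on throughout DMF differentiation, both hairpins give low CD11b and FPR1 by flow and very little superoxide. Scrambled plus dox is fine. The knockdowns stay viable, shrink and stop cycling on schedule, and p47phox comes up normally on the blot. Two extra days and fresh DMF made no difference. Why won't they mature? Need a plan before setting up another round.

They probably are maturing, given the arrest, shrinkage and especially the p47phox induction. RABGGTB is needed to prenylate Rabs, and your failing readouts all depend on membrane traffic: CD11b, FPR1 and the oxidase's gp91phox/p22phox must be delivered, whereas p47phox is cytosolic. Degradation of misrouted proteins could contribute, and a partial maturation block is less likely.

Before another full round, compare intact and permeabilized CD11b staining and run qPCR for ITGAM, FPR1 and CYBB. Normal transcripts with internal CD11b support a trafficking defect. Low total protein despite normal RNA suggests degradation, while low transcripts indicate a real block. Score a cytospin, but don't take round nuclei as proof of immaturity. Inhibiting prenylation can prevent lobulation in differentiating cells, though whether RABGGTB loss does so is uncertain. Blot gp91phox too, and trigger the burst with 100 nM PMA if you've been using fMLF, which needs FPR1.

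Next round, compare no dox, dox throughout, dox washed out about 24 hours into DMF, and dox from about day three, with matched scrambled controls. The washout tests whether surface markers and burst develop as RABGGTB returns, which may take several days. Check knockdown and the shift of Rabs into the cytosolic fraction at harvest, because already prenylated Rabs persist and late dox may simply leave them working. If that window is too short, titrate dox for partial knockdown.

If surface expression always falls along with prenylation, that is your phenotype. Confirm it with hairpin-resistant RABGGTB and stage the cells by transcripts, recording nuclear shape separately. If you need functional cells, knock down individual candidate Rabs instead.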